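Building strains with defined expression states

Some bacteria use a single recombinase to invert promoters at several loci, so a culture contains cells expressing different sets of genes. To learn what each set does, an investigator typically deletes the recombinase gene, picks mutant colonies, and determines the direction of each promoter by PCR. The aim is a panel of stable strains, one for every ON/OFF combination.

Deletants mostly inherit the culture's dominant orientations, so picking more colonies tends to yield duplicates. Instead, give one confirmed deletant the recombinase gene on a replicating plasmid, which can remove the native bias. Grow under selection until PCR shows both orientations of every promoter well represented. Then passage without antibiotic, isolate sensitive colonies, and type them. Losing the plasmid fixes each cell's new combination. Verify that the plasmid and gene are absent and the orientations stable. Evidence for the loss of bias comes from one recombinase, so always check the mixture before curing.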